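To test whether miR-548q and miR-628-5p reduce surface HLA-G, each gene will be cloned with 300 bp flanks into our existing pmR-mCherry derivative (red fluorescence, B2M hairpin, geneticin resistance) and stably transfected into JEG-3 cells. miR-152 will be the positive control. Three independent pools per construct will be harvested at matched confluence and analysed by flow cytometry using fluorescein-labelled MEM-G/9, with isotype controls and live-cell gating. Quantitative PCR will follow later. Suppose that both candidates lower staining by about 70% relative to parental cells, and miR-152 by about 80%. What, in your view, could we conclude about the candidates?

Surface HLA-G normally consists of a heavy chain assembled with peptide and β2-microglobulin, and MEM-G/9 recognises this assembled form. The vector carries a hairpin against B2M, the gene encoding β2-microglobulin. Every transfected pool should therefore lose surface staining whichever microRNA is inserted, while parental cells retain it.

An effective, stably expressed B2M hairpin could readily produce a 70 to 80% reduction on its own. The miR-152 control shares that hairpin, so its apparent success does not validate the assay, and the extra ten percentage points could reflect either its activity or higher vector expression. Independent pools and isotype controls cannot separate these effects. Later quantitative PCR might reveal changes in HLA-G messenger RNA, but would not establish what caused the surface loss.

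Nothing can yet be concluded about either candidate, because B2M knockdown is the likeliest explanation for most of the decrease. The candidates and miR-152 should be recloned into a backbone without the hairpin and compared with an identically selected empty or scrambled control. Testing the existing vector without an insert, together with β2-microglobulin staining, would show how much of the reduction the backbone causes.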